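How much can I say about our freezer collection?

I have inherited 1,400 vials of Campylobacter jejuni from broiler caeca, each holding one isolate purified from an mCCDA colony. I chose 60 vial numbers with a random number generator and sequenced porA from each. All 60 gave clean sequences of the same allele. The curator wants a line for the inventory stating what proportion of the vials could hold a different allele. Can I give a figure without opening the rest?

Yes. With 95% confidence, fewer than about 5% of the vials hold another allele.

Matching Campylobacter isolates become misleading when they are used to describe the gut or the total growth on a plate. Some abundant types are seldom represented among pickable colonies, so even a long run of identical picks cannot bound them. Your curator, however, is asking about the vials. You drew at random from exactly that population, and every draw gave an answer. Whatever selection occurred at the bench determined what entered the freezer, but it does not stand between the freezer and your sample.

The ordinary calculation therefore applies.

1. Let f be the fraction of vials containing any other allele.
2. Treating the draws as independent, the chance that n vials include none of these is (1 − f)^n.
3. Set that chance to 0.05 and solve. The one-sided 95% upper limit is f = 1 − 0.05^(1/n).
4. Insert n = 60 to obtain 0.049, which corresponds to about 68 of the 1,400 vials.

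Strictly, you sampled without replacement, so an exact hypergeometric limit would be slightly tighter. You opened only about 4% of the collection, so the difference is small and the simple formula errs on the cautious side.

If the curator wants a lower limit, find the sample size from n = ln(0.05)/ln(1 − f) and round up. A limit of 2% requires 149 randomly chosen vials in total, all matching.

For the inventory, you could write: "All 60 randomly selected vials carried the same porA allele. The one-sided 95% upper confidence limit for vials carrying other alleles is 4.9%." Keep the word "allele", since isolates that share porA can still be different strains. No further laboratory work is needed for that entry.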